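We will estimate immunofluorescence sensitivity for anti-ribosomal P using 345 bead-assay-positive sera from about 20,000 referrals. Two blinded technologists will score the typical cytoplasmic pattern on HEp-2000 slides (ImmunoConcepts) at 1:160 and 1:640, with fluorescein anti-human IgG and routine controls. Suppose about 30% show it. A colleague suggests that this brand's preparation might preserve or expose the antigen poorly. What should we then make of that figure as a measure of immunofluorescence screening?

A result of 30% means that about 104 of the 345 sera show the pattern, with a sampling margin of roughly five percentage points. The question is whether the other 70% reflect this slide or the method generally.

The colleague's mechanism is reasonable, since fixation and permeabilisation affect antigen retention and access, and brands differ. However, HEp-2000 cells are HEp-2 cells modified to overexpress Ro60, which gives no reason to expect a shortage of ribosomal P proteins. These are abundant, and the positive sera would show that the antigen is accessible to some degree. For another brand to make screening dependable, say 80 to 90% sensitive, it would have to recover roughly three quarters or more of the missed sera. A modest shift among borderline samples is much more likely, because the main limitations are shared across brands. Diffuse cytoplasmic staining is hard to recognise when weak, coexisting lupus antibodies can obscure it, and antibodies that bind a concentrated antigen on beads may bind fixed ribosomes poorly.

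The reference assay also matters. Only about 1.7% of referrals are bead-positive, so even a small false-positive rate could contribute appreciably and lower the apparent sensitivity. Yet raising 30% to 80% would require over 60% of the positives to be false. Some weak positives probably are, but that much is less likely, and reporting results by bead signal strength would help show their influence.

The figure should therefore be read as evidence that the typical immunofluorescence pattern is an insensitive screen for bead-detected anti-ribosomal P, and poor sensitivity is likely on other brands too. The exact percentage belongs to these slides and dilutions, and it does not mean that the remaining sera lack all staining. Testing a subset on another brand would refine the number but is unlikely to reverse the conclusion. When the antibody is suspected, a specific immunoassay is warranted even without the pattern.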